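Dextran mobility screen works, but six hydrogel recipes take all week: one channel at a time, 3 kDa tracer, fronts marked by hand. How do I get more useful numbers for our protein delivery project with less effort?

I'd run all six recipes in parallel and replace the dextran with a labelled protein. A 3 kDa dextran is small and nearly neutral, so it misses the charge, sieving and binding that govern protein delivery. Even the ratios between recipes may not carry over, since larger tracers can run slower in plain crosslinked gelatin but faster with polyacrylate blended in. That may not hold in your gels, so check two contrasting recipes with 3 and 70 kDa dextran before reusing your old numbers.

- Use your actual cargo, or a surrogate with similar size and isoelectric point. Aim for about one dye per molecule and remove free dye by desalting.
- Wire six equal-length channels in parallel at constant voltage, keeping your usual field and buffer. Measure the voltage across each gel, since bridges and electrodes take a share.
- Image every one to two minutes, with ten minutes unpowered followed by twenty to thirty powered. Without a motorised stage, use a fluorescence gel imager at a few time points.
- Have a Fiji or Python script extract intensity profiles and track the half-height position. Velocity divided by field gives mobility, while unpowered broadening estimates diffusion.
- Finish with a powered buffer washout, since lingering fluorescence flags binding or trapping.

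Three independent castings should take about two days, plus setup. Keep a neutral dextran of similar hydrodynamic size to your protein in a second colour if you want to separate transport by flow from the effects of charge and binding.

If parallel wiring is impractical, screen each recipe once with protein and replicate only the best two. Either way, check that protein released from the finalists is still active.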